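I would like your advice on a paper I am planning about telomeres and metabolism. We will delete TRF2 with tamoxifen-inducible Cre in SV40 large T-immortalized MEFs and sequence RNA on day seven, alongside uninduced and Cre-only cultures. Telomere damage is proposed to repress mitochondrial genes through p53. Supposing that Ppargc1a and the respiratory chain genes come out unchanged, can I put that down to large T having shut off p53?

Look at the p53 targets before you write that. In large T MEFs, TRF2 deletion raises the target set, with Cdkn1a among the top hits, so your explanation could dismiss a real negative result.

Confirm the deletion, test for Hallmark p53 enrichment against both controls, and inspect Cdkn1a, Mdm2 and Gdf15. If they stay flat, move the question to primary cells. If they rise together, report that mitochondrial genes were unchanged while p53 targets responded. Since that rise need not mean full p53 strength, repeat this central comparison in primary MEFs.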